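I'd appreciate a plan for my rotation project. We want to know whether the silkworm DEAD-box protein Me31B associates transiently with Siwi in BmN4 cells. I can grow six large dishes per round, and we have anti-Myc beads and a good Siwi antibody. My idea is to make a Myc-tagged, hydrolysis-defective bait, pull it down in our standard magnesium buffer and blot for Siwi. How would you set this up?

Use wild-type Me31B, start with EDTA in place of magnesium, and test nucleotide in parallel. The usual hydrolysis mutation, motif II E→Q, can cost you the partner. It holds Siwi on Vasa, but reduces the Ago3 recovered with DDX43 in the absence of added ATP. Even an RNA-binding assay would not warn you, because that DDX43 mutant clamps RNA when supplied with ATP.

1. Transfect three dishes with Myc-Me31B and three with tag alone. Pool each set and divide it into three equal pellets before lysis.

2. Prepare a base of 30 mM HEPES-KOH at pH 7.3, 150 mM potassium acetate, 5 mM dithiothreitol, 0.1% NP-40 and protease inhibitors.

3. Lyse one bait pellet and one control in base plus 1 mM EDTA, with no magnesium or ATP. This increases recovery of wild-type Vasa–Siwi and DDX43–Ago3 in one silkworm cell line. Your blot will tell you whether the benefit extends to Me31B.

4. Lyse the second pair in base plus 5 mM magnesium acetate, and the third in that magnesium buffer plus ATP or AMP-PNP. Nucleotide works in both directions: in ATP-depleted human nuclear extract, URH49 needs it to recover ALYREF, while ATP drives several other partners off.

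5. Clear the lysates, reserve inputs, and bind to beads for one hour at 4°C. Wash each sample three times in its own buffer.

6. Blot for Siwi and Myc. For each buffer, calculate (Siwi with bait − Siwi with tag alone) ÷ recovered Me31B.

That ratio identifies the best buffer without explaining why it works. Blank lanes would not rule out an interaction, and a band could reflect a shared RNA, so save any claim of direct contact for purified proteins. Run your replicates in the buffer with the highest ratio.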